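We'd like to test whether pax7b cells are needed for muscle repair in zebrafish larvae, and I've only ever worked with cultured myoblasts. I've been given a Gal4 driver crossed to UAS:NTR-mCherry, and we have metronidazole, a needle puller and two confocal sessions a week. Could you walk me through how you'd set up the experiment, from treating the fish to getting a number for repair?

I'd ablate first, wound one myotome, and compare how much of the wound refills. Raise embryos at 28.5°C and sort for bright, even mCherry. Use positive and negative siblings, each with drug or vehicle, so you can separate ablation from drug toxicity. Aim for 10 to 15 per group in each of three clutches.

At 3 days post fertilisation, treat for 24 hours in the dark with fresh 10 mM metronidazole in E3 with 0.2% DMSO. Wash three times. Anaesthetise in 0.016% tricaine, mount side-on in 1% low-melting agarose, and push a pulled glass needle into a dorsal myotome above the vent, avoiding the notochord. Practise on spares first, then house larvae individually in a 24-well plate.

Use your first confocal session that day, ideally just before wounding, to confirm loss of intact mononucleate red cells against vehicle controls, ignoring debris and phagocytes. Don't read red fibres as failed ablation or repair. Some are already labelled, and injured ones can turn red within hours and then fade, probably by taking up mCherry released from dying cells.

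Photograph wounds at one and four days after injury between crossed polarisers on a stereoscope, keeping orientation constant. Healthy muscle is bright and damage is dark. You'll need feeding and usually animal approval beyond day five.

Measure the dark area blind in Fiji and calculate repair as 100 × (1 − final area/initial area). Compare groups with clutch as a blocking factor. Finally, fix and stain with green phalloidin for the second session, to confirm that fibres fill the gap. If intact mononucleate red cells return early, pilot continued treatment.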